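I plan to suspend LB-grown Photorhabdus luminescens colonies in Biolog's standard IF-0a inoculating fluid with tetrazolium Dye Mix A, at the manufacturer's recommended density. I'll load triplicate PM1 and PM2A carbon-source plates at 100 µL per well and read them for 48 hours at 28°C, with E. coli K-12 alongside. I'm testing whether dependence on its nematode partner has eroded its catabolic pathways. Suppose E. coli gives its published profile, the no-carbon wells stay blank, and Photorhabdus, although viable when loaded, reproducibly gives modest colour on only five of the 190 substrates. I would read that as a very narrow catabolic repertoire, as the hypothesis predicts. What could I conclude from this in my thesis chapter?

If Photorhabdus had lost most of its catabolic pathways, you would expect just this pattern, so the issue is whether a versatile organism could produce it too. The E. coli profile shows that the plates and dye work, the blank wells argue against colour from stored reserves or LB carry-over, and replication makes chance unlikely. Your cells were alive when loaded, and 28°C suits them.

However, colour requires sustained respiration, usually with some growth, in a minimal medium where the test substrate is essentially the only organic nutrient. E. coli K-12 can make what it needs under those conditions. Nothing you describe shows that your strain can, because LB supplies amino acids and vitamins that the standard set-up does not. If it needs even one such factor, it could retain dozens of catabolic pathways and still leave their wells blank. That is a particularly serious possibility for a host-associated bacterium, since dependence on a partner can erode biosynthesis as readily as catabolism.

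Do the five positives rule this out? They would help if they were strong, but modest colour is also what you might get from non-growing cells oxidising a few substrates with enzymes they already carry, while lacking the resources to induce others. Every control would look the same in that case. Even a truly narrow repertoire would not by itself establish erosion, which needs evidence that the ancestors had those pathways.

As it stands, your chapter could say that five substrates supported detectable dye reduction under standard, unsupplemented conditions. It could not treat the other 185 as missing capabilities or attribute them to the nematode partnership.

Choosing a remedy depends on whether the fluid merely lacks something or actually holds the cells back. All 190 tests share IF-0a, and your design never shows Photorhabdus respiring in anything else. If the base is inhibitory, you could add nutrients, see the same pale plates, and become more confident of a false result.

No argument from your controls can decide between those possibilities. It took experimental testing to find that IF-0a tends to inhibit its growth and respiration, and that the few strains tried need organic nitrogen. That is a thin record with no established mechanism, but it is enough to make me change the base.

I would run PM1 and PM2A in ammonium-free M9 salts with your dye and 0.05% w/v Casamino Acids. Beforehand, put equal numbers of cells into that mix and into equally supplemented IF-0a, giving both 20 mM mannose. If the M9 wells colour more strongly, the standard fluid was hiding activity in your strain. On the full plates, score each substrate against the supplemented no-carbon well, since amino acids can give some colour themselves. Build the chapter on that profile.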